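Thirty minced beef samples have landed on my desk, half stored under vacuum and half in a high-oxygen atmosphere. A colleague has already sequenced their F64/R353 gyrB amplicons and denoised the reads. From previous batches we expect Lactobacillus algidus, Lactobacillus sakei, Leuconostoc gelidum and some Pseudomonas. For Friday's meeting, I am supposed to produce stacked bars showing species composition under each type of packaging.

My instinct is to keep one single-copy gene, but these primers also copy its paralogue, parE. Filtering that out would remove about four-fifths of L. algidus reads and most Leuconostoc reads, tilting my bars towards L. sakei and Pseudomonas.

I will therefore classify against both genes and plot (species gyrB + species parE) / (sample gyrB + sample parE). Counting two genes sounds inflationary, but parE-heavy species tend to read low even then, so I will not halve them. The bars remain semiquantitative, and I will check a few against 16S.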